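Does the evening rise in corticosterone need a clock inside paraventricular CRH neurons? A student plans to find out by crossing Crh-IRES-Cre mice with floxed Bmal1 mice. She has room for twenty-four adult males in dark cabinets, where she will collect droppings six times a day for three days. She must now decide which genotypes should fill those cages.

Corticosterone reflects many CRH neurons, and each keeps making BMAL1 until both floxed alleles are excised. If each allele recombines independently with probability p, a fraction 1 − p² retains BMAL1. More Cre should raise p.

This presumably explains why one Crh-IRES-Cre copy leaves BMAL1 and rhythms intact, mimicking a dispensable clock. She should therefore intercross Crh(Cre/+); Bmal1(fl/fl) mice and use the Crh(Cre/Cre) quarter as knockouts. Because this also doubles the insertion, she needs Crh(Cre/Cre); Bmal1(+/+) controls.

Labs report mixed results, so she should first co-stain CRH and BMAL1 at both doses.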